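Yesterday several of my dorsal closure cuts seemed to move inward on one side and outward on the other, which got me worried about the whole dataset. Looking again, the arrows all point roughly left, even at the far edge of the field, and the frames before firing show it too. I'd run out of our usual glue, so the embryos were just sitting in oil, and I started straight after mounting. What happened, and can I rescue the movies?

Your unglued embryos were almost certainly drifting as they settled. Leftward drift adds to recoil on one side and subtracts on the other, which can make that side appear to move inward.

Most movies should be recoverable. Register them on landmarks far from the cut, or subtract the drift velocity measured before firing if it's steady. Better still, measure the separation between the two cut edges, which cancels shared movement. Check that distant tissue looks nearly still after correction, and exclude movies where the embryo rolls or loses focus. Your glued sessions are probably fine, but check their pre-cut frames.

Next time, make heptane glue from double-sided tape or use the tape itself, wait ten minutes after mounting, and watch briefly for drift before firing.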